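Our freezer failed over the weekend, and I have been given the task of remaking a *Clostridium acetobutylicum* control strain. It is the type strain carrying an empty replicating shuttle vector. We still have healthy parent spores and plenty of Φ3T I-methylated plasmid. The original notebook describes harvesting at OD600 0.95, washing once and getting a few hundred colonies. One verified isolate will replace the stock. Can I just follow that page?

The first thing to settle is how many transformants this job needs. A harvest near OD600 1 would worry me if I were covering a library or looking for rare integrants of a non-replicating vector. In that case, I would collect cells at OD600 0.2–0.25, grow about five times the volume and wash twice. I would also check that version against the old one, since it has not helped consistently in every laboratory.

But this vector replicates, and I need a single isolate. Even a tenth of the notebook's yield would leave me with spare colonies, so there is no shortage to fix.

I will follow the page as written. That means growing the parent anaerobically in 2×YTG to about OD600 0.95, washing once in cold anaerobic buffer and pulsing with the methylated plasmid. After one to three hours of recovery, I will plate on selective medium, alongside cells pulsed without DNA. Then I will restreak a few colonies, confirm the vector and store one isolate in two separate freezers.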